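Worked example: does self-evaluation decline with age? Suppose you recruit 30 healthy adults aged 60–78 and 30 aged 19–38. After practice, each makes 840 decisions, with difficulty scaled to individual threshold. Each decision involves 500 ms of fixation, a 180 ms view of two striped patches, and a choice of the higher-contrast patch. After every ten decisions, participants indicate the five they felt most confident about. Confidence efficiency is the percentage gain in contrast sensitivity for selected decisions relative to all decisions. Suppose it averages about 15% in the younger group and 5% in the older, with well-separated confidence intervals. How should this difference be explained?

Consider what participants must retain before they can report anything. Each decision takes 680 ms plus a response, so roughly two seconds, and ten take about 20 seconds. Working memory holds roughly three or four items, yet you ask people to retain and rank ten fleeting feelings about nearly identical displays, each followed by more interference. Both groups will run out of capacity, and older adults will probably do so sooner.

Forgotten decisions get selected almost at random, which pulls the gain towards zero. As a rough illustration, suppose both groups would gain 30% with perfect recall. Usable memory for five decisions in the young and two in the old would give about 15% and 6%, nearly your whole result, with identical self-evaluation. Poorer eyesight is a much weaker explanation, because you scaled difficulty to threshold.

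The difference shows that older adults are worse at retrospectively selecting good decisions from a run of ten. Memory probably contributes substantially, so you cannot attribute it to declining self-evaluation. Collect confidence immediately after each decision, or have people choose between two consecutive decisions. A gap that persists there would support a metacognitive decline, while one that appears only with longer runs would implicate memory.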